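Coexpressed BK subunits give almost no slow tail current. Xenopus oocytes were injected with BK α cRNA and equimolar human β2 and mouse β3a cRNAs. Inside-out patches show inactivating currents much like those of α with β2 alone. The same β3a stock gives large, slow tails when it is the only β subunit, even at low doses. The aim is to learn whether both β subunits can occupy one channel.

The usual approach treats equal injections as equal incorporation, but β2 outcompetes β3a by roughly fourfold or more. Good expression alone does not predict success in a mixture. Nor is β2 simply blocking first, because mouse β3a inactivates two to three times faster. Remaking cRNA or changing α is unlikely to help. Supply excess β3a and fit the bias.

1. Prepare both β cRNAs in parallel, and use the same stocks and oocyte batch throughout.
2. Hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, alongside single-β controls. Expect only about half the slow tail at 1:4.
3. Apply timed pulses of 0.05 mg/ml trypsin in zero calcium to inside-out patches. Between pulses, step to +160 and then −160 mV in 10 µM calcium.
4. Digest completely and divide steady current by its final value to obtain f(t).
5. Fit each control with f = [1 − exp(−t/τ)]^n. An exponent near four supports full occupancy. The test needs distinct rates, and β2 should digest about sevenfold more slowly.
6. Convert injected amounts Q2 and Q3 into the effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is the β2 advantage. Without this correction, fits can fail to converge.
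7. Using the control time constants, set a = exp(−t/τ2) and b = exp(−t/τ3). Fit random mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4, each to all ratios together with only s free.
8. Compare residuals at every ratio. One s should describe them all.

To confirm, plot slow tail amplitude against f, which curves under mixing and is nearly linear under segregation. Also record single channels near 1:8 for at least 40 sweeps. Immediate, reduced-conductance tail openings at frequencies between those of pure β2 (never) and pure β3a (nearly always) indicate coassembly. The bias is unexplained, so retitrate for other subunits, species or expression systems.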